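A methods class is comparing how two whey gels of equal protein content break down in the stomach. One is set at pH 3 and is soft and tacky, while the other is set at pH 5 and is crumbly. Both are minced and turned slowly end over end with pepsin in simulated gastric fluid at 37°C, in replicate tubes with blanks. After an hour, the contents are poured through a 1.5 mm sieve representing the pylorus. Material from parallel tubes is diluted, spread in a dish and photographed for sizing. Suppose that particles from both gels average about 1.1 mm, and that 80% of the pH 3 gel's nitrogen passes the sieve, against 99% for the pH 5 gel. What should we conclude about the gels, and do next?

The odd thing is that particles averaging 1.1 mm should mostly pass a 1.5 mm sieve, yet one gel leaves a fifth of its nitrogen behind. The easy reading is that the pH 3 gel resists digestion and would empty more slowly, so let's see what actually reaches each measurement.

Both gels enter the tubes as minced pieces. Pepsin releases soluble peptides, which pass the sieve along with any small undigested fragments, so passage is not a measure of proteolysis. Could added enzyme nitrogen create the gap? It is the same for both gels, and the blanks account for it.

Meanwhile, the pieces tumble gently against each other for an hour. Crumbly ones should stay separate, but soft, tacky ones can stick, and slow rolling may build clumps without supplying enough shear to break them. The sieve receives those clumps intact, and tacky pieces may also cling to its wires. The camera receives material that has been diluted and spread, which is just how we would pull clumps apart. The two methods may therefore be measuring different objects.

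Could the average simply hide a few large, solid survivors? That remains possible, since one 3 mm piece weighs about as much as twenty 1.1 mm pieces. It predicts large pieces in the photographs and a residue that stays coarse when dispersed. Sticking predicts a residue that separates into small particles, and it fits the stated tackiness better.

I think adhesion is the likelier explanation, though it is unproven. For now, we can conclude that less of the pH 3 gel passes this sieve under this handling, but not that it fragments or digests less, or would linger in a contracting stomach.

Next, I would repeat the run for both gels, photograph the residue undisturbed, then gently dilute and spread it exactly as for sizing, using cold, pepsin-free gastric fluid, and sieve it again. If most of that retained nitrogen now passes, the gap came from sticking. If solid pieces remain, the gels really do differ in their coarse fragments.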